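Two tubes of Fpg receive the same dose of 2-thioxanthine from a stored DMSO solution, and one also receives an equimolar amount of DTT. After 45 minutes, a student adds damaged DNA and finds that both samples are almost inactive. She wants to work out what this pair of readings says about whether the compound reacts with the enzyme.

Measure zinc release rates, add a fivefold excess TCEP control, and check the stock by LC-MS for disulfide, the species that oxidises the finger.

With oxidant roughly constant, the intact fraction follows dF/dt = −kF, so released zinc equals A(1 − exp(−kt)). Suppose k is 0.2 per minute and DTT halves it. At 45 minutes, both tubes exceed 98% damage, so matching endpoints cannot exclude oxidation.

Obtain k by following the zinc indicator PAR at 500 nm without EDTA. If the disulfide is responsible, adding TCEP or substituting fresh, DMSO-free thione should suppress release.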